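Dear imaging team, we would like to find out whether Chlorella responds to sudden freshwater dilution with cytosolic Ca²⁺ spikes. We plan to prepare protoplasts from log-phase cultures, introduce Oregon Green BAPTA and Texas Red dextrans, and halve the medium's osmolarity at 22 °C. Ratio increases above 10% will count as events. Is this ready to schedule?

Not quite, because your question concerns whole cells and your preparation removes their outermost layer. When a stimulus is mechanical, the material around a membrane may help convey it. Stripping that material can therefore weaken a response even while letting the cell deform more.

Chlamydomonas gives grounds for concern. Its wall-deficient strains seem to lack the hypo-osmotic spikes that most walled cells produce, yet can be more responsive to salt. The evidence is slim, and the explanation could be lost wall-membrane contacts or some other property of those mutants. For enzymatically stripped Chlorella this is only a suspicion, but flat protoplast traces could lead you to deny the species a response it really has.

Please make walled cells the basis of a pilot, trying biolistic loading, with protoplasts alongside at whatever dilutions they survive. Give both the same starting medium and shocks. Spikes confined to walled cells would show that protoplasts are a poor substitute. Also switch walled cells rapidly to water with 50 µM CaCl₂, since twofold dilution is insufficient in Chlamydomonas, and try a salt pulse to see whether the dye reports. Record at 3-5 frames per second. Chlamydomonas spikes average only about 6% with these dyes, so start with a threshold of 3% over two consecutive frames, and adjust it against your own unstimulated traces.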